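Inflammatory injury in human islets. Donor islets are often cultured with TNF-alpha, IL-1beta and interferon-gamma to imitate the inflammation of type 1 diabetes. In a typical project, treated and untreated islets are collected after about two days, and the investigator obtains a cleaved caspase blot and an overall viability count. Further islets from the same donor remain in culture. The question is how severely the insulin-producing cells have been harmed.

Measure beta and non-beta survival separately, at the exact dose and duration to be used. A blot or overall count pools every cell type, and an agent's reputation does not establish its target. In mouse islets, this cytokine mix kills both populations. Even streptozotocin, which enters beta cells through GLUT2, has a narrow window: over 16 hours, it tends to be selective near 1 mM and to kill almost everything at 1.5 mM. These figures have limited support and set no thresholds for human tissue, which needs its own titration.

Treat islets with vehicle and several doses. Combine each dispersed sample with its medium to recover shed dead cells. Apply a bright fixable viability dye, stain for insulin, and count by flow cytometry, excluding debris. Leave dead cells untyped, since markers can be lost.

For each type, relative survival equals its living percentage of all cells, dead included, divided by the same percentage in vehicle. Verify similar recovery with counting beads. Injury is selective when only beta survival falls. If both fall, reduce the dose or report general islet injury.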